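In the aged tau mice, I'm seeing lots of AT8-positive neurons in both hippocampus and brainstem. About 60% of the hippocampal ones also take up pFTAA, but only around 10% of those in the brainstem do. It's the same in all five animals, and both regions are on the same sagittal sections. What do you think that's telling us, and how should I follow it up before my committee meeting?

Most likely, more of the hippocampal neurons contain fibrillar tau, while the brainstem ones are mainly at a pretangle stage. AT8 reports phosphorylation, whereas pFTAA needs ordered aggregates. Consistency across five animals, within the same sections, makes a staining fault unlikely. It doesn't prove that the brainstem started later, since those neurons may express less tau or aggregate it more slowly.

The main alternatives are that brainstem aggregates have a conformation that binds pFTAA poorly, or that small inclusions are lost against myelin background and lipofuscin.

The quickest discriminator is Gallyas silver on adjacent sections, or thioflavin S if that's easier. The same regional gap supports a difference in fibril load, while plentiful brainstem tangles would mean pFTAA is missing them. Add AT100 for later pathology, total tau for abundance, and a section without pFTAA for autofluorescence. In your existing images, compare cells of similar AT8 intensity after subtracting local background, and score brainstem nuclei separately.

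For the committee, show paired percentages for each mouse, with five as your n, alongside the Gallyas result. Describe it as a regional difference in pFTAA labelling consistent with differing tangle maturity. Then propose an age series to see whether the brainstem catches up, with sarkosyl-insoluble tau blots or pFTAA emission spectra if the stains disagree.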